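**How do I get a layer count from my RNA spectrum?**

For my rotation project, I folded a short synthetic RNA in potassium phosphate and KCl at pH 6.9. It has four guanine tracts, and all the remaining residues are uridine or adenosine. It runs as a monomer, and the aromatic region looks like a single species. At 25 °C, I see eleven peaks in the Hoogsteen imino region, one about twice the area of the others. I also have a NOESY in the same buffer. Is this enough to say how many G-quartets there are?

**Best answer**

Yes, you can work with the data you have.

The thing to ask before trusting a count near pH 7 is whether loop cytosines could pair and sit on an outer quartet. Such a pair can switch between protonated and neutral states at a rate that smears that quartet's four iminos into the baseline, leaving you one layer short. In that situation, you would follow the already folded sample through a range of pH values, including some below 6, since a colder probe may not stop the exchange.

Your RNA contains only G, U and A, so it cannot make a C•C pair. You have no need for that titration, and the standard analysis applies.

1. Phase the spectrum and correct the baseline. Make sure that the relaxation delay was adequate and that your water suppression excites the imino region evenly.
2. Integrate all the guanine Hoogsteen iminos, at roughly 10.5 to 12 ppm, and call the total A. Leave out anything that you assign to uridine.
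3. Integrate several well-separated single-proton peaks from the same species, and call their average a.
4. Calculate the number of quartets as A/(4a). Use areas because two protons can share a chemical shift, which probably explains your large peak.
5. In the NOESY, trace the contact from each guanine's H1 to its neighbor's H8. Every quartet should give a closed cycle of four guanines.
6. If the overlapping peak leaves a cycle ambiguous, assign it with site-specific nitrogen-15 labels at the candidate guanines.

From your description, ten single peaks and one double peak make twelve protons, so you should get three quartets. If the integrals bear that out and three NOE cycles close, report three quartets at pH 6.9 and 25 °C, along with your potassium concentration.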